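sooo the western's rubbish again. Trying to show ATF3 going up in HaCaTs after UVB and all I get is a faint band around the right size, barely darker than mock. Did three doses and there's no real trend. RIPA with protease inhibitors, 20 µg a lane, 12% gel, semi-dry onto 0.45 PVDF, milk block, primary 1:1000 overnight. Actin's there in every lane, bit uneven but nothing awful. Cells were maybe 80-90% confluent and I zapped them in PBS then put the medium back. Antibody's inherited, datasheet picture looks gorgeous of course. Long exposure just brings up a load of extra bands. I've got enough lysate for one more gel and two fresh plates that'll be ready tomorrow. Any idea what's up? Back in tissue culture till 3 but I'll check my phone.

My first suspect is harvest time, which you don't mention, then the antibody. That faint band may not be ATF3, so save your last lysate until you have a positive control.

1. You may have missed the peak. Try about 6 hours after 20 to 30 mJ/cm². If you can spare a day, split the plates into wells for mock, 3, 6 and 12 hours, plus a positive control of 1 µM thapsigargin or 10 µM MG132 for 4 to 6 hours. Otherwise, use one for mock and one for UVB, and drug any spare human cells.
2. The antibody may be poor. If the positive control is blank despite good transfer, replace it with a knockout-validated one.
3. The UVB may not be arriving. Meter the lamp and irradiate lid off under minimal PBS. If the drug works but UVB doesn't, suspect dose or timing.
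4. You may be losing protein, as ATF3 is nuclear and only about 21 kDa. Sonicate before spinning, load 40 µg, use 0.2 µm PVDF and shorten the transfer. Check that region with Ponceau.

While you're in the hood, seed a six-well plate if you have spare cells. Then run old and new lysates together. If it's still ambiguous, ATF3 qPCR at 2 to 4 hours will tell you whether the cells responded.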